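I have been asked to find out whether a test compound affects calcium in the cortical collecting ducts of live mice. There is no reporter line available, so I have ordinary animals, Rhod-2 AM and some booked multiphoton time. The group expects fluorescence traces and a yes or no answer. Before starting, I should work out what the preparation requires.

My first job is getting dye into the right cells. A subcapsular injection would fill proximal tubules and leave ducts almost dark, even with anion transport blocked. I'll therefore micropuncture distal tubules or nearby interstitium, try 100–200 µM dye, and wait half an hour. I'll check that duct cytoplasm is brighter than in uninjected tissue and that flow continues.

Those cells may then briefly triple their fluorescence without any compound. I need a baseline as long as my treatment window, and I'll only believe changes in average signal or peak rate that exceed those with vehicle.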